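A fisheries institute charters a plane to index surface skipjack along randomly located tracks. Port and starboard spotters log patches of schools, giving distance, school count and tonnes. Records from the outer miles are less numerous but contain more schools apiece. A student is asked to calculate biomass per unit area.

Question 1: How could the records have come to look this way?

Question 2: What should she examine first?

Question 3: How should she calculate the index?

**Answer 1:** Spotters may share out a patch beneath the plane but log a faraway patch whole. This resembles missing small, distant patches, so a detection correction could add tuna already counted.

**Answer 2:** She should plot total schools and total tonnes per equal-width distance band. Real misses lower these, but regrouping does not.

**Answer 3:** If both are convincingly flat out to w, she should use a strip transect, dividing the tonnes inside by 2wL, where L is length searched. Otherwise, she should narrow the strip or fit detection to individual schools.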